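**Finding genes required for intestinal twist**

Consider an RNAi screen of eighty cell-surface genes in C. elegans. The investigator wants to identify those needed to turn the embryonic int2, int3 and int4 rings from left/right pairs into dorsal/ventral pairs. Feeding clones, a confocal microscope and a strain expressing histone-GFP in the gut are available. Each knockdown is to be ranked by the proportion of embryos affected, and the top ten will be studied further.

A quick ranking by histone-GFP could place an essential rotation gene among the negatives. Nuclei can occupy dorsal and ventral positions in a ring that has never turned, making an almost fully penetrant defect appear slight. This happens in netrin pathway mutants. The error in other genotypes is unknown and can be checked only by also scoring cell outlines. Because follow-up never reaches discarded genes, membranes must be the primary readout.

**Imaging.** Use contrasting intestinal and general membrane reporters. Acquire stacks at approximately 395–440 minutes, before embryonic movement interferes. Rotation begins around 340 minutes and proceeds at just 0.1–0.2 µm per minute, so verify the timing in untreated embryos.

**Orientation.** Reconstruct a cross-section of each ring. The four-cell int1 and germ-cell-associated int5 rotate little and bracket the region. The midline joins the ventral neurons to the hypodermis separating the dorsal muscle quadrants.

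**Scoring.** Rotation requires both cell boundaries to move the same way around the gut, producing one roughly dorsal and one roughly ventral cell. A ring whose boundaries stay near the midlines is unrotated regardless of its nuclei. Displacement of one edge does not suffice. A second ring containing three or four cells is classified separately as an intercalation defect.

**Direction.** Normal and reversed turns both yield dorsal/ventral pairs. Distinguish them by tracking cells at roughly eight-minute intervals from before rotation. Normally the right cell moves over the top while the left crosses the ventral neurons, clockwise from the anterior.

**Validation.** Rank each ring against stage-matched controls, some of which will be incomplete. Scoring should reveal nearly universal int3 and int4 failure in an unc-6 mutant. A kinked anterior lumen near hatching supports a defect, but normal cell counts by junction staining do not establish rotation. Posterior rings require different criteria.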